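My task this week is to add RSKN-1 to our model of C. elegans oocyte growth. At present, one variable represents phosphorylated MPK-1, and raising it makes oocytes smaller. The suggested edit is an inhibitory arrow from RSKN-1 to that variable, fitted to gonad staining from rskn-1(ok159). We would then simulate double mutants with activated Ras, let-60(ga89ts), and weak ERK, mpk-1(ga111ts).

With only that arrow, deleting RSKN-1 would shrink oocytes, worsen activated Ras and rescue weak ERK. All three predictions are wrong. The deletion alone leaves oocytes normal. It suppresses the let-60 small-oocyte phenotype at 25 °C and enlarges mpk-1 oocytes at 20 °C, with neither interaction at the other temperature.

So I need separate variables for staining and growth output. Staining also needs four compartments (early pachytene, midpachytene, loop and proximal oocytes), since the deletion adds signal in the loop without adding any in early pachytene.

For fitting, I'll request regional intensities and oocyte sizes from wild type, the three singles and both doubles. I need each at 20 °C and after mid-L4 animals have spent 24 hours at 25 °C. I won't name any variable "kinase activity" without substrate data, such as HTP-1 S325 phosphorylation. I also won't copy a LIP-1 term as a template, given that labs are divided on its sign.

I'll fit RSKN-1's effect on growth to the crosses and reject any version in which its deletion enhances the Ras oocyte phenotype.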